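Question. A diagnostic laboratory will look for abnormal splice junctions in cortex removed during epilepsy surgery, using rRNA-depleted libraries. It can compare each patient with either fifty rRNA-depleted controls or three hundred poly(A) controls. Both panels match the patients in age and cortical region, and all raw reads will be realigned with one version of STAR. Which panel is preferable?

Model answer. Differences between pipelines would normally be a worry, but realigning everything removes them.

Identical software can still err unequally when its inputs differ in repeat content. A read from one repeat may align better when broken across two neighbouring copies, so samples richer in such reads appear to contain extra splicing.

The patients' libraries preserve repeat-laden intronic RNA that poly(A) controls largely lack. Against the larger panel, alignment errors would look specific to patients and could be pursued as causes of disease.

The fifty depleted controls are preferable, but matching only balances the errors. STAR fabricates introns between similar repeats, in a five- to eightfold greater share of spliced alignments after depletion, and a patient's own polymorphisms can prompt them. They may have proper motifs and ample overhangs. The laboratory should apply EASTR to patients and controls alike, assessing flanking similarity and genomic copy number, then delete flagged alignments before counting junctions and calling outliers.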